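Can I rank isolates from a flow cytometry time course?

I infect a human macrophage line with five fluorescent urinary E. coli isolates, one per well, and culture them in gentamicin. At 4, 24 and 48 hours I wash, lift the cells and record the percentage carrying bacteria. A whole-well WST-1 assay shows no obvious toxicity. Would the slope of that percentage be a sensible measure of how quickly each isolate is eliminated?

The slope describes loss from the cells you collected, whatever the cause. Bacteria that depart alive meet gentamicin and vanish from your data, so a frequent leaver appears efficiently eliminated. WST-1 won't necessarily warn you, since a minority of dying macrophages barely changes its signal.

Pair the cytometry with plating at several times. Give companion wells at least two washes, keeping the last for a control plate, and leave them about two hours without antibiotic. Recover every bit of medium before touching the monolayer, spinning it down if bacteria are scarce. Count colonies from it and from the lysed monolayer, then calculate release = medium count/(medium count + lysate count).

That number is only trustworthy if the freed bacteria haven't multiplied. Turbidity can't reliably reveal a few divisions in so dilute a sample. For all five isolates, follow macrophage-free supernatant by repeated plating or microscopy, and reduce the drug-free period if growth starts within it.

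A steep slope with high release leaves survival undecided. If release is uniformly low throughout, it is unlikely to distort your order. There is too little evidence to predict which applies to urinary isolates.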